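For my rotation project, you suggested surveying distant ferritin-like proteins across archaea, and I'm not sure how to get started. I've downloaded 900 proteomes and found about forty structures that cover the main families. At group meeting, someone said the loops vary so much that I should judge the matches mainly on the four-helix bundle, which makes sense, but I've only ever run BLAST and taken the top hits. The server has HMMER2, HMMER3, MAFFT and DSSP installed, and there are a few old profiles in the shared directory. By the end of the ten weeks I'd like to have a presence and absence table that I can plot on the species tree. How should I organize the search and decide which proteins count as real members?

Build one profile per family and search with HMMER3, since profiles find relatives that BLAST misses. Use the old profiles only as a cross-check.

Spend three weeks on alignments and a pilot. Collect diverse BLAST homologs of your structures, align each family with MAFFT (--localpair --maxiterate 1000), and mark the four helices using DSSP. Trim flanking domains but keep the loops, as profiles tolerate insertions. Run hmmbuild, then test on twenty proteomes, plus withheld members and unrelated helical bundles, to choose bit score cutoffs.

Next, run hmmsearch on all proteomes combined, with genome IDs in the headers, using -E 0.01 and --domtblout. As a starting rule, accept hits with an independent domain E-value below 1e-5 that pass your cutoff and cover all four helices. Check the metal-binding residues, flagging losses for inspection. Assign the best-scoring family, leaving near ties unclassified. Add confident hits to the profiles and repeat once. HMMER3 can clip divergent helices, so check partial matches with a predicted structure or HMMER2's whole-domain mode.

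If you later rescore matches on the helices alone, choose a separate cutoff for each program using your unrelated bundles. False hits reported by HMMER3 tend to look more significant after this rescoring, so its helix-only E-value cutoff may need to be 100 to 1,000 times smaller than that for whole-domain HMMER2.

Keep the last three weeks for checking absences and plotting in iTOL. Run tblastn against the genomes, because small genes get missed, and score nondetections in genomes under about 90% complete as unknown. Match your genome IDs to the tree's labels in week one.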